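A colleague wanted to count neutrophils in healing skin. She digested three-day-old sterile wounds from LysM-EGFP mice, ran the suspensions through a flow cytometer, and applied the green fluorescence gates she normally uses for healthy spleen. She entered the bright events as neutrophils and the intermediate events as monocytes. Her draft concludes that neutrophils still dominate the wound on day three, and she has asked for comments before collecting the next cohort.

Check the gates against surface markers in day-three wounds before naming either population. EGFP follows lysozyme promoter activity, which can vary with activation and maturity. The resting separation can disappear in established splenic Listeria infection. Whether it survives in wounds needs its own test.

Run wounded and unwounded skin alongside healthy spleen at identical settings. Among live CD11b-positive cells, define neutrophils as Ly6G-positive and Ly6C-intermediate, and inflammatory monocytes as Ly6G-negative and Ly6C-high, without consulting EGFP. Confirm that their green peaks separate in the healthy spleen.

For each mouse, divide the neutrophil median EGFP by the monocyte median. Then scale identically binned histograms to sum to one and add the smaller value in each bin. For equally common populations, even the best brightness rule misclassifies a fraction equal to half that overlap.

If the wound populations separate, set the gate there. If they overlap substantially, report the existing counts together as myelomonocytic cells. Brighter monocytes would have inflated her neutrophil count, while dimmer neutrophils would have lowered it.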